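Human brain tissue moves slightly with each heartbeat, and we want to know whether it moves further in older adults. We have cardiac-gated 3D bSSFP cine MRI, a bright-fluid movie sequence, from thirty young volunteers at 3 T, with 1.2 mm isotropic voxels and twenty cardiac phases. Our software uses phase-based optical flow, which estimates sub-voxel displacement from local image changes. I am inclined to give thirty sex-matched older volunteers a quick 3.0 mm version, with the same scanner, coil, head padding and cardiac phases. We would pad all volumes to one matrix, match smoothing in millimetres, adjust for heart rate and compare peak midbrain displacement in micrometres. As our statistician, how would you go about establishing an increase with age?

Every young brain would be measured at 1.2 mm and every older brain at 3.0 mm, so age and protocol would be perfectly confounded. No regression could separate them, which leaves me asking whether the displacement estimate is likely to be indifferent to voxel size.

Phase-based optical flow comes from video analysis, where a pattern keeps its brightness as it shifts. Midbrain motion is on the order of 100 to 200 micrometres. A 150 micrometre shift is an eighth of a small voxel but a twentieth of a large one, and the large voxel holds nearly sixteen times the volume. Its better signal-to-noise ratio helps, but it also mixes tissue with the surrounding cerebrospinal fluid. That fluid is bright on bSSFP and changes intensity as it pulses, which the software can read as tissue movement. Blurring could also dilute a local peak. The bias could therefore run either way and plausibly rival an age effect.

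Would the processing remove it? Padding changes the matrix without restoring detail. Matched smoothing brings the images closer, but averaging magnitude images afterwards does not reproduce signal cancellation within a large voxel, or any change in banding from a different repetition time. Even truncating the young group's k-space would leave some acquisition differences, and it would keep the fluid mixing just where older adults have wider fluid spaces.

Heart rate worries me much less. Twenty phases sample the same fractions of the cycle in both groups, and the planned adjustment is reasonable.

I would scan the older volunteers with the identical 1.2 mm protocol, accepting somewhat fewer participants if time is limited. I am confident that the mixed design could not establish an increase with age. I would then compare peak displacement in a prespecified midbrain region drawn clear of the fluid boundary, adjusting for heart rate and sex, and report the difference with its confidence interval. Thirty per group gives about 80 percent power for three quarters of a standard deviation.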